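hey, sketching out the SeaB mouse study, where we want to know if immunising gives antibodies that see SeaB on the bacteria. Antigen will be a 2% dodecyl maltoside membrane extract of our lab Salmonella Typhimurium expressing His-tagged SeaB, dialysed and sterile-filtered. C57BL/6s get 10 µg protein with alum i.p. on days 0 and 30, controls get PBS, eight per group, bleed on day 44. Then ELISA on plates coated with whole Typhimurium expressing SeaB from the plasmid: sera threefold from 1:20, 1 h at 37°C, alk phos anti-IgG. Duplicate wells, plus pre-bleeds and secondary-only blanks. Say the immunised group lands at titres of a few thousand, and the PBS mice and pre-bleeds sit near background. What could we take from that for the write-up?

The obvious reading is that immunisation raised IgG that sees SeaB on the bacterial surface. Titres of a few thousand, with flat pre-bleeds and PBS controls, would certainly show a real response to the injection.

The trouble is what else is in that injection. A dodecyl maltoside extract of Typhimurium membranes contains LPS, porins, OmpA and lipoproteins alongside SeaB. Dialysis and sterile filtration won't remove them, and although the protein has a His tag, your plan has no purification step. These components are strongly immunogenic, and you are then coating the plate with the same organism, covered in the same O antigen and outer membrane proteins. Two doses with alum could easily give those titres without any anti-SeaB antibody at all. None of your controls separates the possibilities, because the PBS mice and pre-bleeds never encountered the other antigens either.

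I'd purify SeaB on nickel resin with thorough washing, ideally from E. coli so that any residual LPS lacks the Typhimurium O antigen, and add a group given a mock preparation from empty-vector cells. Then run each serum against both the SeaB-expressing strain and a matched seaB deletion carrying empty vector. If you keep the crude extract, first adsorb the sera with the deletion strain until binding to it is near background, then see whether binding to the expressing strain remains. A blot against purified SeaB would confirm that anti-SeaB antibodies exist, while staining intact cells by flow cytometry would best establish surface recognition, since coating can damage bacteria.

As designed, the write-up could say that the membrane extract induced IgG that binds whole Typhimurium. It could not say that those antibodies recognise SeaB.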